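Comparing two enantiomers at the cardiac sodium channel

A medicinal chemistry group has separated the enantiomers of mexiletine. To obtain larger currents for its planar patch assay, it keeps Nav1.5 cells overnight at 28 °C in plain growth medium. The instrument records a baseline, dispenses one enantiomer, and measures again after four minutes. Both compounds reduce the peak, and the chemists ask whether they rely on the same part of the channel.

The standard test is to substitute alanine for F1760. Its weakness is that it can miss a drug's slower actions: current gained during lengthy culture with mexiletine remains in F1760A, although it vanishes in Y1767A. For that kind of response, Y1767A should be built first.

That weakness has no bearing on this assay. The overnight step involves only cooling, and the compounds are present for just four minutes, during which they inhibit. The chemists are measuring direct block and should proceed with F1760A.

Prepare mutant and wild-type cells under the same temperature schedule. Measure steady-state inactivation for each, and select a holding voltage that leaves both fully available. Apply a range of concentrations of each enantiomer with a fixed stimulation pattern, including vehicle wells to correct for rundown. Fit the fraction of current remaining to 1/[1 + (C/IC50)^h], where C is concentration, IC50 is the half-blocking concentration, and h is the Hill coefficient. If the mutation moves both curves toward higher concentrations, the results support a shared dependence on F1760.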